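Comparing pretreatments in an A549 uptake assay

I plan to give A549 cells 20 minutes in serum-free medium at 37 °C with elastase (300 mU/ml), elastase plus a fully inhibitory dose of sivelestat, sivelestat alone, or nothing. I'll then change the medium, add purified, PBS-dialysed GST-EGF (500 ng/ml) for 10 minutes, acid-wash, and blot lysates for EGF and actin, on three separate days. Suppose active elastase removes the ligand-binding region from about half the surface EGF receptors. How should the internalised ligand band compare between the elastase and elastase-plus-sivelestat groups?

The acid-resistant band mainly reports ligand that bound surface receptors and entered the cells during the pulse. At roughly 33 kDa per subunit, 500 ng/ml GST-EGF is about 15 nM, enough to occupy much of the available receptor if the EGF portion is properly folded. Receptors lacking their binding region cannot capture it, and ten minutes allows little replacement by synthesis, although recycling could restore a few.

One concern is that GST might itself engage the receptor, so that uptake would not reflect the EGF portion. To erase the difference, the tag would have to drive substantial uptake independently of the region that elastase removes. GST has no established EGF receptor agonist activity, and fluid-phase uptake at this concentration should be small. Its dimerisation may alter avidity, but the same ligand is used in every group and still needs intact receptors.

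Residual elastase could also digest the fusion protein, lowering the band for a different reason. However, the medium change removes most of the enzyme before a short pulse, so ligand loss is likely to be minor beside the loss of half the binding sites. Finally, the rapid endocytic pathway can become partly saturated at high receptor occupancy, letting the remaining receptors internalise somewhat more efficiently. This could soften the decrease, but abolishing it would require uptake to be almost independent of receptor number, which is unlikely here.

The internalised GST-EGF band, normalised to actin, should therefore be clearly weaker with elastase than with elastase plus sivelestat, at roughly half the intensity or somewhat more. The elastase-plus-sivelestat group should resemble the untreated and sivelestat-only groups, because the inhibited enzyme leaves the receptors intact.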